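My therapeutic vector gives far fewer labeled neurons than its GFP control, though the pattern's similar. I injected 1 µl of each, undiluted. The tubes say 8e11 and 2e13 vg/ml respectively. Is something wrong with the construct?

Probably not. You injected 8e8 vg of the therapeutic vector and 2e10 vg of the control, a 25-fold difference, and fewer neurons in a similar pattern is just what that should produce.

For the next round:

1. Dilute the control 1:25, for example 2 µl into 48 µl of its formulation buffer, typically PBS with 0.001% Pluronic F-68. Make it fresh in a low-binding tube to limit losses.
2. Inject 1 µl of each into three or four animals per vector, and compare at three to four weeks with identical staining and imaging.
3. If the titers came from different facilities or methods, measure both together by ddPCR or qPCR against a shared element, since labels can be off severalfold.

If the counts come out similar, the construct is fine. If a gap remains, look at detection first, because a small tag or a reporter after an IRES is often harder to see than plain GFP. In situ hybridization against a shared transcribed region gives a fairer comparison. Also check that the genome is within about 4.7 kb, including ITRs.

Should you need more coverage for efficacy, ask for a prep around 5e12 vg/ml or add injection sites. Keep the control dose matched in that study too, as high GFP expression can itself harm neurons.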